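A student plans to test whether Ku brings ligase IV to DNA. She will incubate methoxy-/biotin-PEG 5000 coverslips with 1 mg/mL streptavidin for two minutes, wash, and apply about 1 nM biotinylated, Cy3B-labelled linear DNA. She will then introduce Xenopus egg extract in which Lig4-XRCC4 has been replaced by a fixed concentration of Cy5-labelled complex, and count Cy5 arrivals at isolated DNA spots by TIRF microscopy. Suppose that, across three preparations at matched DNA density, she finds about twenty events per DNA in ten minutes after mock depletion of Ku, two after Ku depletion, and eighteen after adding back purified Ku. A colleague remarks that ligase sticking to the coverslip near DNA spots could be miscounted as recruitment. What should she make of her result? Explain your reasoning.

Let's follow one labelled ligase into the chamber. It diffuses through concentrated extract and bumps into a PEG brush, which usually turns it away. Occasionally it finds a defect or a streptavidin and sticks, and if that happens beside a DNA spot, we count a false arrival. The colleague's mechanism is real, so how much could it contribute?

Our ligase meets the same surface, at the same concentration and DNA density, in all three extracts. Sticking should therefore contribute about equally to each, and the Ku-depleted count caps it at roughly two events per spot in ten minutes. To explain twenty, the glass would have to become tenfold less sticky when Ku is removed and recover when purified Ku returns. Ku is a tiny share of the extract's protein, so that is implausible. Even if we subtract both residual events, we have eighteen, zero and sixteen. Scoring DNA-free positions in the same movies would tell us whether those last two are background.

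Now let's follow the DNA. It waits in buffer, held by a biotin linkage that easily outlasts the experiment. When extract arrives, Ku loads within seconds. Without Ku, the ends are more exposed to resection, so could our ligase simply find its target gone? To produce a tenfold drop, nearly all the targets would have to disappear within roughly the first minute. Resection generally develops over minutes to tens of minutes, and she is scoring visible DNA spots, so that is a poor explanation for a recording begun promptly.

She should conclude that Ku is needed for about 90% or more of the detected ligase IV recruitment to DNA in this extract. The rescue ties the loss to Ku itself, although it doesn't establish direct contact between the proteins. Surface sticking leaves that conclusion intact.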